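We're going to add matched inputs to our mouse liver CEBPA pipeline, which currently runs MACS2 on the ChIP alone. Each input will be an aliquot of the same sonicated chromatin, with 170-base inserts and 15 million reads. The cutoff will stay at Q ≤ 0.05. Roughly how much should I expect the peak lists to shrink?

Differences in shearing needn't trouble you, as both libraries come from one sonication. But you are swapping one background estimate for another, which is different from adding a filter. A filter can only remove hits, while a new estimate creates them wherever it falls far enough below the old one.

Once MACS2 has your input, it stops using the ChIP's surrounding 10 kb as local background. Your lists may therefore grow, even severalfold, probably where sparse input understates the ChIP's noise. There's too little evidence to predict a number, but growth would be easy to mistake for better sensitivity.

Because matched input can bring in many weak peaks, keep both versions of the pipeline for now. Set `--nomodel --extsize 170 -q 0.05` in each, since fragment length alone can swing the count, and exclude blacklisted regions. Check whether the newly gained peaks rise above their ChIP flanks and beat matched random regions for CEBP motifs. Adopt the input if it mainly adds convincing sites or removes artifacts. If it adds flat, motif-poor ones, stay with the no-control calls, less those with obvious input pileups.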